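Sonication is supposed to separate a biofilm into countable cells. Stressed Streptococcus mutans biofilms can resist it, probably because a surface protein anchors cells to their matrix. The surviving lumps should each give one colony, exaggerating how many bacteria died.

Nanoparticle imaging has a related weakness. Silica particles can pile up on cells in serum-free medium, probably for want of a protein coat, and even tiny spots may contain several. Either method counts parcels, whatever is inside them. Users of our survey service should bear this in mind.

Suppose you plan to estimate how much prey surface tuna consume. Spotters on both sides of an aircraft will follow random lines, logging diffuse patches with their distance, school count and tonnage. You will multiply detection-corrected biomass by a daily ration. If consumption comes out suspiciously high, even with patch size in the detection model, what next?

These records are also parcels of adjustable size, and fuller parcels mean fewer of them. Spotters may report a nearby patch in pieces but a distant one entire, like a lump of cells or an unresolved spot. The model would then supply "missing" tuna that are already in your log, along with their meals.

Nothing needs physically separating here, because you know each parcel's contents. Before trying another detection function, plot summed schools and summed tonnage for equal-width distance bands. Falling sums call for a narrower strip or a school-level detection model. If the sums stay flat while sightings thin out, recalculate biomass as a strip transect over the flat range, with no distance correction.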